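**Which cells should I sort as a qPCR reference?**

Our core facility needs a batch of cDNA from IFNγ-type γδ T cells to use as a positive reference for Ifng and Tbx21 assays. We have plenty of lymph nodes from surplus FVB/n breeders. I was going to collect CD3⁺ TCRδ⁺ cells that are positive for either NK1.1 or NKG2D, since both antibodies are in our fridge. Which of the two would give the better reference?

**Best answer**

Neither suits those mice, so get an anti-CD27 antibody. NK1.1 earned its reputation in C57BL/6J, where it tracks the CD27⁺ cells that favor IFNγ. In FVB/n nodes and lung it switches sides and tracks CD27⁻ cells that favor IL-17, lung Vγ6⁺ cells especially. NKG2D is stronger on CD27⁻ cells in either strain. Both choices would tilt your cDNA toward the wrong program.

Pool the nodes, gate single, viable CD45⁺ CD3⁺ TCRδ⁺ lymphocytes, and use a fluorescence-minus-one control to find where CD27 positivity starts. Sort that whole population, plus a separate CD27⁻ tube. Resist trimming it to NK1.1⁺ cells, as you would get less RNA with no assurance of a better reference.

There isn't much data behind the switch, so look at NK1.1 against CD27 in your own colony. Before lysing everything, put spare cells from each tube in PMA, ionomycin and brefeldin A for three hours and stain for IFNγ and IL-17A. Don't treat the CD27⁻ cDNA as a blank, because some of those cells transcribe Ifng too.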